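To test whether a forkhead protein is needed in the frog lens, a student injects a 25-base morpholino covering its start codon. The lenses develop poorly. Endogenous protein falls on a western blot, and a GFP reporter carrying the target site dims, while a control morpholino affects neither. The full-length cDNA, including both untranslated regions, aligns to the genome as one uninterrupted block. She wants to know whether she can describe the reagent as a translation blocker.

The interpretation follows from which RNAs the morpholino can meet. When a gene has introns, the oligo encounters both a precursor and a finished message. A target straddling an exon–exon junction can then cause intron retention, on limited evidence with only about 12 consecutive bases paired. A target inside an internal exon can cause skipping, even at the start codon. For such genes, protein loss has two possible explanations, and RT-PCR is needed to look for altered splicing.

Here the entire cDNA matches the genome without a gap. The gene therefore has a single exon, with no intron to retain and no internal exon to skip. A splicing assay on this transcript would answer nothing.

She can read her data in the ordinary way. The reporter shows that binding at this site inhibits translation, and the blot shows that the native protein falls. She should normalise the blot to a loading control and describe the reagent as a translation blocker. To tie the lens defect to this gene, she should confirm it with a non-overlapping morpholino, as usual.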